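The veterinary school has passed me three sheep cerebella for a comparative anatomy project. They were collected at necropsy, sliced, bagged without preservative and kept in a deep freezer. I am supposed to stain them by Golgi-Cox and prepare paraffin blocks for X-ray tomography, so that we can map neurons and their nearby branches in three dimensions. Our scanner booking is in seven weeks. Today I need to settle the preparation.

My instinct was to warm the jars to help the metals diffuse. But these slices were frozen unfixed, so their own enzymes will attack them once they thaw, probably ahead of the stain. In human material, room temperature can cost roughly three quarters of the neurons obtainable near freezing. I expect sheep to behave similarly, although that is an extrapolation I should check. Temperature is my main decision, and I am choosing ice water.

1. I will prepare 1% each of mercuric chloride, potassium dichromate and potassium chromate in the hood, and chill it beforehand. All waste goes for hazardous disposal. I will avoid silver nitrate variants, which tend to label vessels in the cold.
2. I will let each slice soften just enough to cut 3 mm pieces, including spares, and submerge them at once.
3. The sealed jars will sit in a covered ice-water bath. Someone must add ice at weekends too, or I will have to settle for the 4 °C refrigerator.
4. I will exchange the solution for fresh, cold stock on days 1, 8, 15, 22 and 28.
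5. I will take the pieces out on day 30. Halving the time might give as many cell bodies, but it would leave fewer branches and spines.
6. The spares will spend three days in 30% sucrose before I cut 100 µm sections and record somata per field, spines per 100 µm and Sholl intersections. Spines and branching will tell me whether filling is complete.
7. I will embed the main pieces in paraffin for scanning, and exclude stained vessels when tracing.

Alongside these, I will run one room-temperature piece from the same animal, region and depth. It will show whether cold helps in sheep and how much distal dendrite I am giving up. I also need to confirm that our scanner resolves spines before I promise anyone those counts.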